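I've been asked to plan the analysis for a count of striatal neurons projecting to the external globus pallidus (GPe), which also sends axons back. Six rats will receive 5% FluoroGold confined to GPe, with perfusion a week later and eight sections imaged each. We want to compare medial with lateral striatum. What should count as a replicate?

Before averaging, I need to know what a labeled cell means in a two-way circuit. If a marker can both run backward along axons and cross synapses forward, senders and recipients look identical.

AAV1-Flpo can do both. In rat GPe it appears to mark mainly striatal recipients despite the massive reverse projection. Labs disagree, so with that vector I'd check the cells' distribution against GPe terminals and a retrograde tracer.

But we're using FluoroGold, which travels retrogradely and doesn't cross synapses. I can read filled striatal somata as projecting to the injection site. I'll average densities across sections within each region and analyze six paired values, with the rat as the replicate.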